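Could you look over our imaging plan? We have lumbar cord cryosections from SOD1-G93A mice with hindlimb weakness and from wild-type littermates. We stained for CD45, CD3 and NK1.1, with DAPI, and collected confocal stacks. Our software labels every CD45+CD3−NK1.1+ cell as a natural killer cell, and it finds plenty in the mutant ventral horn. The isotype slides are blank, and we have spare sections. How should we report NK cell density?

Stain those spare sections before reporting a density. Your classifier also accepts microglia and F4/80+ macrophages, which can display NK1.1 in this cord once symptoms begin. Increased microglial transcription of Klrb1c, the NK1.1 gene, points to true expression, which would leave your isotype slides blank too. Even the broader label “innate lymphoid cells” would claim too much.

1. Pair NK1.1 with CD3, NKp46 and the myeloid markers Iba1 and F4/80. Run spleen alongside to prove that NKp46 staining works.
2. Outline myeloid cells first, through the whole stack, and score their NK1.1 against their own background.
3. Divide the number of nonmyeloid CD3−NK1.1+NKp46+ cells by the imaged volume for each mouse. Report NK1.1+ myeloid density separately.
4. Confirm identity by flow cytometry with CD49b and CD49a, since type 1 innate lymphoid cells share NKp46. Check F4/80 even among CD45-high cells.

Support for myeloid NK1.1 is limited, and some groups do report NK infiltration, so let your own co-staining decide. Inspect the meninges separately, and remember that NKp46-low cells could escape your count.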